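A tiny hairpin of DNA must be snipped open before certain sequencing libraries will amplify. Add the cutting enzyme straight to the reaction that attached the hairpin, and most stay shut. Purify first, and most open. Something carried over probably inhibits the enzyme, though nobody knows what. One step's leftovers can spoil the next.

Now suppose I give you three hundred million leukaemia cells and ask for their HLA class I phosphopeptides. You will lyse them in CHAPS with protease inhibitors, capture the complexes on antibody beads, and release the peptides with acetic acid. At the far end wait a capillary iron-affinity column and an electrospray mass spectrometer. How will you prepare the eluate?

Notice that something needed at the start can follow your sample to a delicate final step. There it can weaken the response, however much target you have. Our ion source is as exposed as that enzyme was, and residual detergent and polymers probably suppress it. You would miss faint peptides and think the repertoire small.

But I can't just tell you to use a column, because the familiar C18 can retain those contaminants and release them with your peptides, while letting hydrophilic peptides escape. On the limited evidence available, use hydrophilic interaction chromatography. Pack a tip with 10 µL of polyhydroxyethyl aspartamide. Load and wash in 90% acetonitrile with 20 mM ammonium formate, pH 3, then elute with 50% acetonitrile/0.2% acetic acid. Back at lysis, add 100 U/mL Benzonase and 2 mM magnesium chloride so that DNA won't block your capillary. Before enrichment, esterify twice in methanolic HCl, for 15 minutes each, since longer reactions increase side products.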